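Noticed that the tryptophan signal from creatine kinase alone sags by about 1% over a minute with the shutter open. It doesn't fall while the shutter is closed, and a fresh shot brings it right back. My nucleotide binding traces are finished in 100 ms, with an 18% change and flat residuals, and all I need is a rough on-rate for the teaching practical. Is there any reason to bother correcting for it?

There is no need to correct for it. A 1% loss per minute amounts to less than 0.002% over 100 ms, or about one ten-thousandth of your binding signal, so it cannot noticeably affect the fitted rate.

What you describe is mild tryptophan photobleaching. It happens only under illumination, and each new shot replaces the exposed protein with fresh material.

For the practical, a few habits will matter more:

- Close the shutter during long pauses, and discard the first two or three shots after reloading so that the lines are flushed.
- Average three to five traces at each of about five nucleotide concentrations, keeping nucleotide in roughly tenfold or greater excess over active sites.
- Fit a single exponential without a drift term, since the residuals are already flat and an extra parameter would only add uncertainty.
- Plot the observed rate against nucleotide concentration and take the slope of the linear region as the on-rate. Remind students to use concentrations after mixing, because forgetting the equal-volume dilution makes the answer twofold too low.

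If a student spots the sag, your shutter test makes a nice one-minute demonstration of how to identify an artifact and decide whether it matters.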